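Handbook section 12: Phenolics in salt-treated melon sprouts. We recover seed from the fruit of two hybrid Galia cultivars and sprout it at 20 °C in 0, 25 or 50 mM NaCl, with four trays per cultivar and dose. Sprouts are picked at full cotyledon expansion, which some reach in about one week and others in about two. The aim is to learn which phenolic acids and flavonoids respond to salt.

Never combine a tray's early and late picks. Although matched in stage, these cohorts can differ chemically more than the salt treatments do, and can respond differently to salt.

1. Germinate about 200 seeds per lot to choose harvest windows. Start with days 6 and 14, adding one or two days under salt, which slows development.
2. Sow enough for each tray's smaller cohort to yield about 0.1 g dry, because it needs its own extraction.
3. At each harvest, take only sprouts with fully expanded cotyledons. Count and exclude overgrown ones to keep stage constant.
4. Count, weigh, freeze and freeze-dry cohorts separately. Sample the same organs and record shoot and root lengths, since late sprouts may be shorter.
5. Fit salt, cohort, cultivar and their interactions for each compound and class, because opposing differences can cancel in total phenolics. Make tray a random effect, since its cohorts are not independent.
6. Compare doses within cohorts and report dry-mass shares, because salt can shift a tray's average just by enlarging the late cohort.

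Evidence for this pattern is limited, so check it in each cultivar.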